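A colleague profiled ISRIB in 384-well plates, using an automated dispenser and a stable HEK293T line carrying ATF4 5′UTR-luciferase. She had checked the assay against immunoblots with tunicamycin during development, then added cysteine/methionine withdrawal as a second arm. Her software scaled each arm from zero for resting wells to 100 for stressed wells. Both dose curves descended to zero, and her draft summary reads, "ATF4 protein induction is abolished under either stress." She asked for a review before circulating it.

Hold back the claim about withdrawal until that arm has its own ATF4 immunoblot. In cells deprived of cysteine and methionine, ISRIB can bring luciferase to baseline and still leave an ATF4 band between the resting and starved levels. The agreement obtained with tunicamycin does not transfer.

The scaling also hides a warning. Starvation tends to induce this reporter weakly, and stretching each arm to 100 makes a narrow window look as convincing as a wide one. Recover the raw fold induction and compare the rise with well-to-well noise.

Next, repeat selected doses in wells large enough to blot, covering resting, starved and tunicamycin-treated cells with vehicle or ISRIB. Collect light and protein at the same hour. For each readout, divide the drop caused by ISRIB by the rise caused by stress, and list the two fractions side by side. The sentence about protein should follow the blot.

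A surviving band does not imply bad compound if the tunicamycin response is blocked. Evidence for the gap is narrow and supplies no correction factor, so its size at each dose needs measuring.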